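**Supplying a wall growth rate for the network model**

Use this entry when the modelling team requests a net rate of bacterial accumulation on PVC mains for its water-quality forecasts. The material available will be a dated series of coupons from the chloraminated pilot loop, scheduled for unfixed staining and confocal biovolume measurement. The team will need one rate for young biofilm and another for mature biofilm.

1. Halve each coupon for imaging and cell recovery. A rate fitted to biovolume could be near zero while cells multiply. In one chloraminated supply, mainly at high biomass, clusters can look hollow and biovolume can miss high counts and ATP, so check our mature samples especially.
2. Sonicate the recovery half for 3 minutes in 50 mL of filtered tap water, dechlorinated to prevent further disinfection.
3. Scrape it, rinse with 10 mL, and sonicate the tool for 1 minute in 5 mL. Combine all three liquids to limit losses.
4. Quantify total and intact cells by flow cytometry, along with intracellular ATP, and normalise to area so that unequal pieces are comparable. Note that lysis, aggregates and extracellular DNA can affect the values.
5. For each period, calculate the net rate as ln(N₂/N₁)/(t₂ − t₁), where N is intact cells per area at time t. Do not substitute cluster height, which follows intact counts poorly and does not follow ATP.
6. Send the modellers the count-based rates, with the ATP trend alongside as a second measure of growth.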